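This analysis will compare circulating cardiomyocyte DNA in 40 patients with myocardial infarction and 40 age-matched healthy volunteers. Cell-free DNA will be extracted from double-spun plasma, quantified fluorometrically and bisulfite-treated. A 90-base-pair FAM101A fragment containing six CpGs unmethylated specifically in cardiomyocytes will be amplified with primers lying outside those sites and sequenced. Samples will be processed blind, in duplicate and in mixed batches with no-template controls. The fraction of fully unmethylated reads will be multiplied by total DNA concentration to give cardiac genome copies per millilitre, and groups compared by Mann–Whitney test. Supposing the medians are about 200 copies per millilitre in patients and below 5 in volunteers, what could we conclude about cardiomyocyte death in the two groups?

If this comparison were wrong despite agreeing duplicates and clean blanks, I would look first at bisulfite conversion and amplification, because neither control shows whether read fractions represent the starting molecules. Inappropriate conversion of methylated cytosines could make other DNA look cardiac, but it would have to affect all six sites on one molecule, which is very rare. Incomplete conversion would instead lose cardiac reads. Primers outside the CpGs limit amplification bias, and any remaining bias would act on both groups in your mixed batches. It could alter the absolute numbers, but would not plausibly create a difference of more than fortyfold.

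Working further back, patients could have more leukocyte DNA in their plasma, from inflammation or lysis before spinning. Your calculation largely cancels this, since extra noncardiac DNA raises the total while lowering the cardiac fraction proportionately. For a constant background of falsely cardiac reads to explain the result, patients would need over forty times as much total DNA with no rise in the unmethylated fraction. That is unlikely across a typical infarction group and would be obvious in your data.

Finally, plasma concentration reflects clearance as well as release. Cell-free DNA normally disappears over minutes to a couple of hours, and poor circulation might slow that somewhat. A fortyfold slowing in the median patient is not credible, though.

With those medians and the rank test supporting the separation, you could conclude that the patients have much more circulating cardiomyocyte DNA, indicating substantially greater recent or ongoing cardiomyocyte death. The volunteers' values are consistent with very little death, near the assay's detection floor. The ratio should not be read as an exact fold difference in cells lost, because the low values rest on few molecules and the patients' values depend on sampling time, but the biological conclusion stands.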